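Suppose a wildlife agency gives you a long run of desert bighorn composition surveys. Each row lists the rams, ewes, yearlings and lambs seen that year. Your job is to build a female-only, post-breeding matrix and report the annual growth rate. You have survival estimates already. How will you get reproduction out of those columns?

Most people divide lambs by ewes and assign the result to adults, trusting the yearling column to have removed the nonbreeders. Yet that column is often nearly empty, even beside 50 or more ewes. Our best guess is that young animals of both sexes get entered as ewes, which waters down the ratio.

So first multiply half of last year's lambs by plausible survival. Allowing for coverage, that is how many yearlings of each sex you should see. If you keep seeing fewer, define R as lambs over ewes plus all yearlings. Now confusing those classes cannot change your answer.

Next comes the crucial move. Apply R to adult females and 2R to yearling females, and multiply by the female share of lambs. Your matrix has no males, so each young female stands in for two animals. With equal yearling sexes in the denominator, and the same yearling share in model and survey, you get every lamb back. That is arithmetic, and superior prediction has yet to be shown.

Let the records decide. Keep the ordinary ratio when yearlings meet expectations, and pool and double when they persistently fall short.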